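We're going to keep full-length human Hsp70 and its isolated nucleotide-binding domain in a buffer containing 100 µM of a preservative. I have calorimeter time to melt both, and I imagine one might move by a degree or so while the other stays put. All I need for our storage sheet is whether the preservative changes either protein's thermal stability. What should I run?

Compare each construct with its own vehicle control, in triplicate and in matched buffer. Small shifts mislead when they are used to locate a binding site, since a detergent can also stabilize whole Hsp70 without shifting that domain. Labs differ on this, so for site mapping you would check a detergent yourself. Your sheet only asks whether stability changes, and a shift answers that whatever causes it. Subtract the mean vehicle melting temperature from the mean with preservative, and enter each difference with its uncertainty.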